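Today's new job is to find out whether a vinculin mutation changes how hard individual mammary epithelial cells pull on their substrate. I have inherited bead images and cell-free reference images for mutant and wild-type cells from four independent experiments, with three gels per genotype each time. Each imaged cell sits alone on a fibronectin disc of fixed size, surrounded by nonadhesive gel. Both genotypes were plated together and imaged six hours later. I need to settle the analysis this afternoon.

Epithelial traction can depend steeply on how completely a sheet has closed. Controls may relax at closure while cells with altered adhesion do not, so the difference between them can change sign between about 80% and full coverage. If I were being asked about sheets, I would measure both genotypes in both states.

These cells, though, each sit alone on a disc. They have no neighbours and no sheet to close, and the question is about individual cells. The ordinary two-group comparison is right.

I will reconstruct every image with the same settings and calculate root mean square traction under each cell, T = sqrt(mean(tx² + ty²)), from the two traction components. After checking that the signal exceeds the noise in empty regions, I will average by gel and then by experiment. Each experiment gives one value of ln(T_mutant / T_wild-type), and I will report the mean of the four with its confidence interval. My conclusion will describe single cells on patterned discs, and I need no further cultures to reach it.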